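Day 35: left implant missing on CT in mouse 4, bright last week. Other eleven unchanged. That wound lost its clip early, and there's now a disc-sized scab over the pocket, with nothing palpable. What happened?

Most likely the implant worked its way out through the wound after the clip came off, and the skin has scabbed over behind it. A bright disc is very unlikely to resorb in a week while the other eleven stay unchanged. Migration or a scan that missed it is possible, but fits the scab less well.

1. Search the whole CT volume, including the flank, belly and scab itself, and compare the coverage and threshold with last week's. A displaced disc should still be bright.
2. Examine the mouse today and tell the vet or animal care staff. Look for pus, swelling, open edges or weight loss, since infection can drive extrusion. Leave the scab on.
3. Check the bedding, although the disc may have been eaten. If you find it, keep it to confirm the loss.
4. Inspect the other wounds for thinning skin or an exposed edge, and separate any cage mates that are chewing.
5. At the endpoint, open the pocket and fix the site for histology.

If it isn't on the scan, record it as a presumed extrusion between the two scan dates and treat day 35 onwards as missing data, not zero mineral. Flag its earlier readings too, given the wound problem. Next time, make the pocket deep enough that the disc sits well clear of the incision.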